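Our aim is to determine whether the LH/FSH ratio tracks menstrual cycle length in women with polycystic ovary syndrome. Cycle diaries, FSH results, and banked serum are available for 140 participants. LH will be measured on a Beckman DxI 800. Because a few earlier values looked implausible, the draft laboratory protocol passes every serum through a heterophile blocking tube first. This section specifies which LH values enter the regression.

Most analysts would use the pretreated values, assuming them to be cleaner. With Beckman LH, however, pretreatment can multiply a minority of results by anything from two to about forty while barely affecting the rest. Those false LH/FSH ratios could dominate the regression, and no common correction factor would repair them.

The primary model will therefore use untreated LH. Implausible values will be rechecked, untreated, on a Roche Cobas, allowing for the platform bias estimated from other untreated pairs. Unresolved discrepancies will be investigated and omitted in a sensitivity analysis.

Because the artifact is sparsely documented, particularly in adults, we will check our tube product separately. Queried sera and several interference-free controls will be assayed with and without treatment on both platforms. We will display treated/untreated ratios on a log axis, count doublings and halvings, and examine changes greater than 2.8 times the replicate coefficient of variation. An increase absent on Roche points to the tube, whereas a drop into agreement supports real interference. No increased value will replace an original measurement.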